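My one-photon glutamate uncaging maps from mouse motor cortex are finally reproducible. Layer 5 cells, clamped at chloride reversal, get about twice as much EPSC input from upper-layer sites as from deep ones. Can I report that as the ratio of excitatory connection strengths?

**Best answer:** Not yet. Each flash also triggers parvalbumin (PV) interneurons, which fire first and probably prevent some excitatory cells from spiking. That hides input unequally across layers, and your clamp cannot retrieve it. GABA-A blockers would cause epileptiform activity, so express halorhodopsin in PV cells instead. Silence them with 593 nm light from 7 ms before until 60 ms after each flash, and take your ratio from those maps. The effect is not well established across areas, so also map each cell without yellow light and report how much each layer gains.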